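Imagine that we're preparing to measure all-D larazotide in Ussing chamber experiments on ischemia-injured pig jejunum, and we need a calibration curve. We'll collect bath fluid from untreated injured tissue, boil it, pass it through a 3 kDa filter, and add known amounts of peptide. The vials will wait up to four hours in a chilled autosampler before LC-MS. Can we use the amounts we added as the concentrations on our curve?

A hasty answer would mark those standards down for four hours of digestion, and so make every unknown read too low.

You can see where the temptation comes from. When all-D larazotide sits on injured pig jejunum ex vivo, it loses its end glycines, most likely to brush-border enzymes. It lasts only about twice as long as the L form, and its main fragment is different. That outcome isn't the same in every lab, so for an incubation on tissue you would measure the parent and the products trimmed from each end yourself. If you found breakdown, you would work around the half-life and explore a range of doses.

Now look at what goes into our vials. The fluid is taken off the tissue, boiled and ultrafiltered before it ever meets the peptide. Boiling denatures the brush-border peptidases, and they are far too large to pass that filter. There is also no mucosa to take the peptide up or let it through. A half-life on living tissue tells us nothing about these four hours.

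So we calibrate in the ordinary way. First, prepare a stock of known concentration, allowing for the peptide content of the powder. Second, dilute it into the cooled filtrate at six or more levels that span the concentrations you expect, and keep some filtrate as a blank. Third, add the same amount of internal standard to the calibrators and the unknowns. Fourth, inject them with your usual quality-control samples spread through the batch. Fifth, fit the ratio of peptide signal to internal-standard signal against concentration, and apply your normal acceptance limits.

These vials need neither an L-form comparison nor a search for trimmed fragments. Enter the concentrations you prepared, with no correction for digestion, and use the curve.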